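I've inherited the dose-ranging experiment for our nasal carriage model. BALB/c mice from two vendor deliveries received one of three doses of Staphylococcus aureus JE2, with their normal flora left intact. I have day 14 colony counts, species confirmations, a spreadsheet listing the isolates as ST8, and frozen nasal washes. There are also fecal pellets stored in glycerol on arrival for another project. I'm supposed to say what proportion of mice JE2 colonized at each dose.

First I need to sequence spa from the recovered colonies and compare it with the JE2 stock. The ST8 column reflects just seven conserved genes, and vendor mice can arrive with an ST8 strain of their own. If it excluded JE2, a failed dose would still give me positive plates. That possibility rests on limited observations, so I should test it in these animals.

I'll culture the arrival pellets from both deliveries, since one clean delivery says nothing about the other. Then I'll type any residents together with 14 random colonies per wash, enough to find a 20% minority roughly 95% of the time.

Different spa types count as other strains. Pellets could miss nasal carriage, so my baseline is incomplete and I'll confirm matches by genome comparison.

For each dose, I'll report the proportion with confirmed JE2, listing carrier cages separately. Failure in those cages wouldn't show that the dose is too low for noncarriers. Future deliveries get nasal and fecal screening, plus their own sham cages.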